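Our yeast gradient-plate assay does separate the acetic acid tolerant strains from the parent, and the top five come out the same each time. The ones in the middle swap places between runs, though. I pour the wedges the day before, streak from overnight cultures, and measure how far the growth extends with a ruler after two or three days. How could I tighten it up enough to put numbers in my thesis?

Your middle strains are probably closer together than the assay can resolve, so aim for means with error bars and accept some ties. I would tighten things in this order.

1. Standardise the inoculum, since heavier streaks grow further. Dilute equally aged cultures to an OD600 of 0.1 and spread the same volume along each lane.
2. Fix the gradient's age, because acetic acid diffuses and evaporates. Pour measured volumes at the same slope, add the acid to cooled agar, and keep the interval before inoculation constant.
3. Buffer both layers to the same pH, such as 4.5, because toxicity depends on the undissociated acid.
4. Photograph at one fixed time and measure in Fiji with a single threshold for the growth edge.
5. Put the parent on every plate, randomise lanes, and express distances relative to it. Use three independent cultures on separate days, with duplicate plates, and include day as a block in the analysis.

To locate the noise, first run one strain in every lane of three plates. Scatter within plates suggests streaking or reading, while shifts between plates suggest pouring.

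If you need tolerance as a concentration, measure IC50s across about eight acid levels in liquid medium at fixed pH, since position on a wedge gives only a nominal dose.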